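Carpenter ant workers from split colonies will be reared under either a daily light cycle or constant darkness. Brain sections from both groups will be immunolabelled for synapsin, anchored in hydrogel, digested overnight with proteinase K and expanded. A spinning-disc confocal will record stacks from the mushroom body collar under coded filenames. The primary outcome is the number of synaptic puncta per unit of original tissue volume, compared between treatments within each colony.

Standard practice is to expand directly after digestion, but label loss and volumetric dilution can then leave small puncta uncounted. Because digested tissue can still bind antibodies, both groups will be stained a second time before expansion. We will wash out the protease with PBS, repeat the primary at its original concentration and duration, wash, and repeat the secondary, allowing at least four additional days. The gain can be substantial but has only qualitative support, so we will first check it against once-stained and never-primary gels at matched settings.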